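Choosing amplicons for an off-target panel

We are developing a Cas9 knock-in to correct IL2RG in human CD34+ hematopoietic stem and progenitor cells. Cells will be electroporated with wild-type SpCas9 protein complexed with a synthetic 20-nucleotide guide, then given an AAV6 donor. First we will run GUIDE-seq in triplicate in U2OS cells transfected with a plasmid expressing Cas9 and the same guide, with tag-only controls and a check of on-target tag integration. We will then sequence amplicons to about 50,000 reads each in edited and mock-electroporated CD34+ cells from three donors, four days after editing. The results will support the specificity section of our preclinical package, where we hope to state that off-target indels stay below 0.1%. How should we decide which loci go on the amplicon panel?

Your 0.1% statement will only cover the loci you sequence, so the main risk is a real site never reaching the panel. At 50,000 reads, 0.1% is about fifty reads, which is workable given enough input genomes and low background in the mocks.

There is a reasonable case for trusting GUIDE-seq to supply the list. Plasmid expression lasts longer than an electroporated protein complex and usually produces more off-target cutting. Your tag-only controls account for spontaneous breaks, and on-target integration guards against a failed assay. However, tag capture tends to become patchy for rare events, around the level you want to exclude, and triplicates cannot recover a site that the system consistently misses.

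The plasmid could cause such misses because it also determines what guide molecule is made. If it uses a U6 promoter, a spacer that does not begin with G is normally given an extra or substituted G. That can change mismatch tolerance and sometimes makes a guide more specific, so your synthetic 20-mer could cut sites that the nominally identical plasmid guide spares. U2OS also has its own chromatin, repair preferences and sequence variants. I would expect it to reveal the strong sites, but I would not count on it for every weak one in CD34+ cells.

Sequence prediction is a useful complement because it depends on neither expression nor tag capture. Most predicted sites will probably be negative, but extra amplicons are cheap beside repeating a three-donor study. The AAV6 donor creates a different gap, since vector DNA can be captured at off-target breaks. Those alleles will often drop out of a short amplicon, whichever loci you choose.

I would use the union of two lists, and I am fairly confident that the added cost is justified. Take every plausible GUIDE-seq site absent from the tag-only controls, even if seen in just one replicate. Then add predicted sites regardless of GUIDE-seq support, covering up to three mismatches, or one or two with a bulge, at NGG and NAG PAMs. Word the result as indels below 0.1% at the loci tested.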